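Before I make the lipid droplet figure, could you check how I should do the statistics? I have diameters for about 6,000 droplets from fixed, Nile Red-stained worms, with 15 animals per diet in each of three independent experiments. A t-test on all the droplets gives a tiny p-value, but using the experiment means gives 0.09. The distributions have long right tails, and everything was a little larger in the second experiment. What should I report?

Report the size of the diet effect with its 95% confidence interval, using an analysis paired by experiment. Drop the test on 6,000 droplets, because droplets within a worm aren't independent, and worms share a plate.

Log-transform the diameters to handle the tails, average within each worm, then average the worms for each diet in each experiment. Assuming two diets run side by side, do a paired t-test on those three pairs. Back-transforming the difference and its interval gives a ratio of geometric mean diameters. If your 0.09 came from an unpaired test, pairing may lower it, because it removes the shared shift in experiment two. A mixed model should give much the same answer, provided it includes worm, experiment and the variation in diet effect between experiments.

For the figure, show each worm as a small dot colored by experiment, with the experiment means overlaid and joined across diets. Give the droplet, worm and experiment counts, stating that the test uses n = 3. If large droplets are the biological interest, also show each worm's 90th percentile, labeled as exploratory.

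Should the interval include no change, report the estimate and exact p-value as inconclusive. More independent experiments, with the number fixed beforehand, will help much more than extra droplets.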